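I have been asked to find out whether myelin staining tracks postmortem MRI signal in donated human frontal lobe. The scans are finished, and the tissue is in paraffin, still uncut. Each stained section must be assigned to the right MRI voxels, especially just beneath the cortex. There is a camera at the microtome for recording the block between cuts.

The usual first move would be to shoot straight on and register those pictures. But translucent wax reveals deeper cortex, which would displace my boundaries and pair stains with the wrong voxels.

I will place the camera and a diffuse lamp on opposite sides at Brewster's angle, roughly 57° from normal, passing s-polarized light. That isolates the surface, yet leaves faint anatomy under knife lines. The crucial adjustment is lifting the lamp a few degrees, aimed down, with the polarizer retained. Comparing offsets on one face, I will keep the clearest that shows essentially no buried tissue. Gray and white may swap brightness, so I will label them anatomically.

After correcting foreshortening against a grid, aligning frames and filtering stripes, I will register MRI to the stack nonlinearly in 3D using modality-independent neighborhood descriptors, then match sections in 2D. Support for this lighting is only qualitative, and good overall overlap can hide local errors, so I will inspect subcortical boundaries against the stains before correlating anything.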